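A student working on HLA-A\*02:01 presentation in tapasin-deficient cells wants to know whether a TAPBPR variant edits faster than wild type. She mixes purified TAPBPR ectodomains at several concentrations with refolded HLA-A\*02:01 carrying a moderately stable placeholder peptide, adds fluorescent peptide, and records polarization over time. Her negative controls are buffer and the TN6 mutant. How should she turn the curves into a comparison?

Begin with the MHC-I that TAPBPR can encounter. In cells, overexpressed TN6 with its native anchor still restores surface HLA-A\*02:01, probably by chaperoning nascent chains, so rescue assays need a surface-reaching anchor to report editing. These wells contain already folded MHC-I and no biosynthesis. TN6 is therefore a suitable negative control, and ordinary kinetics apply.

Free fluorescent peptide tumbles quickly. Once bound to MHC-I it tumbles slowly, so polarization rises as exchange proceeds. Treating replacement as approximately first order gives

P(t) = P₀ + (P∞ − P₀)(1 − exp(−kt)),

where P₀ and P∞ are the starting and final polarization and k is the apparent rate.

The placeholder leaves either spontaneously or with TAPBPR's help. Parallel routes have additive rates, so below saturation

k = k₀ + s[TAPBPR].

Here k₀ is the spontaneous rate and s measures catalytic activity. She should fit each curve, plot k against concentration, and divide the variant's slope by the wild-type slope. A ratio reliably above one means faster exchange. TN6 should stay close to buffer.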